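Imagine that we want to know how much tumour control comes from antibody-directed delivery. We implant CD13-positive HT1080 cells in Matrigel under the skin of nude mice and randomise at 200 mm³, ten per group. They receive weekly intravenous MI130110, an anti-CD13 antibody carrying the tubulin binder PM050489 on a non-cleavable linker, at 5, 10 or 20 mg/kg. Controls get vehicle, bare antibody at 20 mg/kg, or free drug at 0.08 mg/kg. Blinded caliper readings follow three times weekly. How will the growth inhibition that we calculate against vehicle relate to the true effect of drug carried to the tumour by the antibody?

I start with what caliper measurements assume: a compact, roughly ellipsoidal lump under the skin whose volume follows its tumour content. Fast-growing HT1080 xenografts fit that well. Residual Matrigel and cells enlarged or killed by mitotic arrest could make treated tumours look bigger than their viable content. But if, as a rough example, 50 mm³ of inert material remains while controls reach 1,500 mm³, inhibition shifts by only about three percentage points. That would mainly blur the depth of regressions.

Comparing a conjugate with vehicle also assumes that the drug stays attached in the blood. Could released PM050489 do the work instead? It is very potent, and 20 mg/kg of conjugate carries roughly 0.15 to 0.3 mg/kg if I assume two to four drugs per antibody, so the free-drug arm is not a full match for the top dose. However, a non-cleavable linker releases its active product mainly after the antibody is digested inside cells. Any exchange of linker onto albumin leaves the drug protein-bound, and charged breakdown products enter cells poorly. A substantial share would have to emerge as permeable drug to rival tumour delivery, which I think unlikely. The 0.08 mg/kg arm also approximates the entire payload of the lower doses, giving a useful benchmark.

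Finally, I ask whether the antibody acts by itself, since nude mice retain NK cells and macrophages. Bare antibody at the highest dose tests this directly, and I expect its effect to be small.

I therefore expect inhibition against vehicle, calculated while the controls are still on study, to closely reflect the true effect of antibody-carried drug, increasing with dose until it plateaus. Bare antibody and free drug should do much less. Assigning an exact share to CD13 binding, as opposed to passive accumulation of the conjugate, would take a non-binding conjugate, but I expect binding to dominate.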